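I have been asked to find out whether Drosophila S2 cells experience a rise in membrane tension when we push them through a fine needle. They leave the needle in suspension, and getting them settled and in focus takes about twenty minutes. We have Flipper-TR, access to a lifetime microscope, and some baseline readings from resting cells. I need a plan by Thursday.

Those twenty minutes worry me, since the membrane could relax before I collect a photon. I need to stop the clock at the needle. Flipper-TR lifetime differences can survive paraformaldehyde if cells are stained alive and fixed while still stretched.

I'll stain first with 1 µM probe for 40 minutes. The usual 37 °C would heat-shock fly cells, so I'll check labeling at their culture temperature. Then I'll fix aliquots untreated, immediately after extrusion, and ten minutes later, each in 4% paraformaldehyde for 15 minutes at room temperature. After two rinses, they go onto poly-L-lysine glass for equatorial imaging at a matched delay. I'll fit two exponentials and keep the lifetime carrying most photons.

This has little validation, so I also need cells in full-strength and half-strength PBS, fixed identically while the latter are swollen. The swollen ones should read higher. Otherwise, a flat needle result tells me nothing, and I must fix sooner or image live. I'll report only relative shifts against fixed controls.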